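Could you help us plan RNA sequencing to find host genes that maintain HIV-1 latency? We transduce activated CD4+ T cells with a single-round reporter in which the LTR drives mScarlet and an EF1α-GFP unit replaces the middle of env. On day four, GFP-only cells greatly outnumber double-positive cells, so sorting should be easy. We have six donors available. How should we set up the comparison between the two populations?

Your gene list will depend on why those cells are silent. The GFP unit is inside the tat/rev intron and may be suppressing both products. If so, your latent gate will contain many cells that would have been active with a sound vector, and extra sequencing cannot correct their labels.

Start with RT-qPCR on cells transfected with your reporter or its unmodified parent, normalizing spliced tat/rev to gag. Also try PMA and ionomycin on the GFP-only cells. Scarce transcripts together with poor induction point to a vector defect. These checks matter because experience with this layout differs among labs.

For the sort, adopt a reporter with GFP downstream of both second coding exons, even though it lacks Nef. If your question requires Nef, validate a Nef-preserving version against its parent first.

Run a dilution series, since the silent proportion drops with increasing dose. Compare vectors at the same overall GFP percentage, and hold that percentage steady across donors. Sort after day five, so that late starters have time to turn red. Then test differential expression between the populations, pairing by donor.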